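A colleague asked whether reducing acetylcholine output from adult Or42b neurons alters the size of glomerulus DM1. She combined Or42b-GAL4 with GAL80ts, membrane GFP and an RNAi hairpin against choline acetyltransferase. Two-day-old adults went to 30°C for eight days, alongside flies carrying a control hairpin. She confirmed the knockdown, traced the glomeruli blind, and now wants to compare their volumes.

Her schedule is reasonable, and she can go ahead. A long, hot induction in young adults is a concern when it drives tetanus toxin light chain, which can injure olfactory axons and make damage look like an effect of silencing. That situation calls for older flies and a cooler, shorter shift. Her flies reduce output through a hairpin and express no toxin, so the precaution does not apply. Eight days at 30°C is a workable RNAi schedule, and softening it could weaken the knockdown. She should compare raw volumes against her equally warmed controls.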